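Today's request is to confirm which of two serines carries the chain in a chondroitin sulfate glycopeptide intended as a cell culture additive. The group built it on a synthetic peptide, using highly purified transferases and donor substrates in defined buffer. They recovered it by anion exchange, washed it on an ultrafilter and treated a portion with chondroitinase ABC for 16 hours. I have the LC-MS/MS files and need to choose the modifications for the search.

My first question is whether I can expect the enzyme to have reached the hexasaccharide. I would doubt that for material enriched from conditioned medium. There, DNA and RNA from the cells travel with the chains through anion exchange and can inhibit the lyase enough to leave mostly octasaccharides. Such samples call for nuclease beforehand and a search covering longer remnants.

This product, however, was assembled from purified components in buffer. Cell culture is only its intended use, and the column had no cellular nucleic acid to concentrate. I have no reason to request benzonase treatment or a new digest.

I will set the ordinary unsaturated hexasaccharide, 993.2809 Da, as a variable modification on serine, together with its singly and doubly sulfated forms at 1073.2377 and 1153.1945 Da. Then I will check precursor accuracy and glycan fragments in the best matches. My effort belongs in localization, which needs backbone cleavages between the two serines with sugar still attached. If those ions are absent, I will report the site as unresolved.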